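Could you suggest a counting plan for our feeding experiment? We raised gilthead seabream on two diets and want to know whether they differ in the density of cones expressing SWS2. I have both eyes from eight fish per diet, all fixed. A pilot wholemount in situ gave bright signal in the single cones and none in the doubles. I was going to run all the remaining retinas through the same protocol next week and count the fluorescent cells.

Keep one eye per fish out of that protocol. Hybridization appears to remove photoreceptors in patches, which could create or conceal a diet effect even with bright staining. In each diet group, use the hybridized eyes to confirm that SWS2 occupies virtually all intact single cones, and only those, across the retina. If so, count single cones by shape in the unhybridized wholemounts, divide by frame area, and compare diets using those densities. Evidence on the loss is thin, with no general correction factor, so measure your own shortfall by comparing partner eyes region by region.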